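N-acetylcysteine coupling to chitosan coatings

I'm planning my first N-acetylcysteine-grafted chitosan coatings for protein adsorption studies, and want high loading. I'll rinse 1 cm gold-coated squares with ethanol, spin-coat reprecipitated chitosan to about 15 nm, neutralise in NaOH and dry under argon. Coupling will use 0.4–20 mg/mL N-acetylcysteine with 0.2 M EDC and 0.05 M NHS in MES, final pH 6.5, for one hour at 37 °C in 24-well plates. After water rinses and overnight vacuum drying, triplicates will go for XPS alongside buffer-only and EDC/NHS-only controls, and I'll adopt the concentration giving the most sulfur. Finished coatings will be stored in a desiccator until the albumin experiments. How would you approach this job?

Choosing the coating with the most sulfur assumes that sulfur arrives through amide coupling to chitosan. The gold offers another route, because it binds thiols strongly. A 15 nm chitosan film will be partly protonated and swollen at pH 6.5, allowing a molecule as small as N-acetylcysteine to reach the metal and remain through water rinses. XPS samples roughly the top 5–10 nm, so an intact dry film would hide most of this sulfur, but thin or damaged regions would expose it. The strongest signal could then come from a degraded coating. Neither planned control contains N-acetylcysteine, so neither tests this route or simple ionic retention.

EDC and NHS also have a second effect. The activated carboxyl groups can acylate N-acetylcysteine's own thiol, forming thioesters and potentially attaching additional residues without adding free thiols. Thioesters, disulfides and thiols overlap substantially in XPS. This limits any later claim about free thiol content, but does not by itself defeat the stated aim of high total loading.

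Acid dissolution of chitosan would be a concern at 20 mg/mL, roughly 0.12 M, except that the stated final pH already accounts for the added acid. MES contains sulfur and can remain paired with protonated amines, but the existing controls should reveal it, and its sulfonate peak is readily distinguished. Ethanol precedes coating, while NaOH helps make the film insoluble, so neither needs changing.

The coupling should proceed with two changes. First, include N-acetylcysteine without EDC/NHS at each concentration and the same pH. Second, select on coupling-dependent sulfur near 163.5–164 eV in resolved S 2p spectra, excluding gold-bound thiolate near 162 eV and oxidised sulfur near 168 eV, and discounting samples whose increased gold signal indicates film loss. Access to the gold is quite likely, although the size of its contribution is uncertain, so total sulfur carries a real risk of selecting the wrong concentration.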